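Why would an enzyme pass its control and then fail at its task? USER II, used to cut hairpin adapters in sequencing libraries, works well on adapter alone in ligation buffer. In a completed, heat-inactivated ligation, it leaves most product uncut until that product is purified. Something carried over is probably responsible, though nobody knows what.

The general point is that a control can't reveal interference from ingredients it doesn't contain.

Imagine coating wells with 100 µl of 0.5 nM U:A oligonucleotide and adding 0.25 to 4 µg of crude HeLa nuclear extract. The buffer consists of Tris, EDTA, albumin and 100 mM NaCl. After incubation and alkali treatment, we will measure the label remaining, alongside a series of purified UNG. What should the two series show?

Only one series contains the rest of the nucleus, and when a sample carries its own inhibitors, a bigger dose can give a smaller response. Purified UNG, like USER II on free adapter, will behave beautifully. The extract resembles the completed ligation, although here we have a suspect: proteins that probably blanket the tiny amount of DNA. Expect slight cleavage at best up to around 0.5 µg, and progressively less beyond. That threshold is an empirical guide, which no analogy could supply. You might wrongly conclude that these cells barely remove uracil.

Neither the salt nor the albumin can be trusted to prevent this, but we needn't purify anything. Give the proteins other DNA to bind, by including 1 µg/ml herring sperm DNA in both series from the outset. The standards should be unaffected, while extract activity should be far higher and proportional to protein up to 4 µg.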